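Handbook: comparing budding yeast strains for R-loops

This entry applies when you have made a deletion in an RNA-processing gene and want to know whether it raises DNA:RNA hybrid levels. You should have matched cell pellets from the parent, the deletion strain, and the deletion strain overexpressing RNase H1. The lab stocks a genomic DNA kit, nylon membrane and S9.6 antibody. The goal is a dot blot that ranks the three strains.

Base the ranking on signal that survives RNase III and is lost when RNase H is added. Untreated spots are ambiguous because S9.6 binds double-stranded RNA (dsRNA) only about five or six times more weakly than hybrids.

1. Process all pellets alike, starting with half the kit's usual RNase A. This enzyme can damage hybrids, and its preference for single strands means it cannot be trusted to clear dsRNA.
2. Set up two tubes per strain, each with about 300 ng of DNA in RNase III buffer. Contamination varies by strain, so the parent cannot supply a common background.
3. Pipette about 2 units of RNase III into both tubes, and RNase H into the second. This is the essential step, because it removes dsRNA and leaves hybrids as the difference between them.
4. Include a third tube without enzymes when trying a new strain. Comparing it with the first shows how much dsRNA contributes in your hands, which cannot be assumed from other preparations.
5. Hold all tubes at 37°C for three hours, so that they receive equal handling.
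6. Remove the enzymes with phenol/chloroform and precipitate with ethanol. Spot half of each sample on a single membrane, so that probing and exposure match.
7. Inspect the second tube's spot, which should be barely visible. Otherwise, repeat with more enzyme or time. Never score the residue as hybrid.
8. Calculate hybrid signal = first tube − second tube, and rank the strains on that value.

The overexpression strain does not replace these steps. In bacteria, dsRNA signal can climb in an R-loop-prone mutant and drop on rescue, so treat rescue in yeast as support only after digestion. Report approximate differences, and remember that rare, short-lived or extraction-sensitive hybrids may leave no spot.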